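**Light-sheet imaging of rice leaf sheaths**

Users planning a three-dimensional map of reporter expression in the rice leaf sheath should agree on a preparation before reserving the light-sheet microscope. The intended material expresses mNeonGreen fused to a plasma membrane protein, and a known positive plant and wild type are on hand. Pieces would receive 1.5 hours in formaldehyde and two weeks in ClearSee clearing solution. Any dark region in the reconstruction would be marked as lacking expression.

In rice blade mesophyll, the inner photosynthetic tissue, this treatment leaves nuclear mNeonGreen barely visible. If a membrane fusion in the sheath responds similarly, your map will contain false gaps.

1. Image live, fixed-only and cleared pieces of the positive sheath, to locate any loss. Scrape uncleared pieces just before viewing to reduce scattering, and confirm that your cells remain.
2. Match each with identically treated wild type at the same depth and settings, to identify background.
3. Compare centres with cut edges, since signal can persist at edges alone.
4. Keep the preparation if signal stays distinct throughout. If it fades on clearing or survives only at edges, try scraping before three hours of fixation, and recheck. That works for nuclear mClover3 in rice blades, although scraping does not rescue nuclear mNeonGreen there.

A trainee asks, "Do we actually know why it goes dark?"

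The cause is unsettled. A likely explanation is that ClearSee unfolds insufficiently fixed protein. You can choose without knowing: if the recheck fails, or fixation alone removes the signal, image live or change reporter.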